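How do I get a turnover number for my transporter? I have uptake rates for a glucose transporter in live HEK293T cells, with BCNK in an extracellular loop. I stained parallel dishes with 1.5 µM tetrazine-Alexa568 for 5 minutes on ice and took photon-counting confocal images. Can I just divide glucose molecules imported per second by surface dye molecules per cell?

**Best answer:** Correct the dye count with a measured labeling efficiency before you divide. Your protocol may tag only around 20% of surface transporters, which would make each one look five times too fast.

You can't get that efficiency from a solution rate constant. On living cells, a spurt lasting 1-2 minutes is followed by a much slower climb that is easily mistaken for completion. Longer or warmer staining won't buy much, and going past roughly 1.6 µM can harm cells without a proportional gain.

1. Add a cytoplasmic eGFP tag.
2. Use fluorescence correlation spectroscopy at your imaging settings to get B = count rate / particle number for both fluorophores in solution. Unquench the dye first with 500-fold excess BCNK for 30 minutes.
3. For 15-40 cells, calculate N = mean counts / (pixel dwell time × B) within one shared membrane mask.
4. Divide N(eGFP) by 0.8 for nonfluorescent tags, then take E = N(dye) / N(eGFP).
5. Multiply your apparent turnover by E.

Experience elsewhere is mixed, so verify the shortfall for your transporter before assuming fivefold.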